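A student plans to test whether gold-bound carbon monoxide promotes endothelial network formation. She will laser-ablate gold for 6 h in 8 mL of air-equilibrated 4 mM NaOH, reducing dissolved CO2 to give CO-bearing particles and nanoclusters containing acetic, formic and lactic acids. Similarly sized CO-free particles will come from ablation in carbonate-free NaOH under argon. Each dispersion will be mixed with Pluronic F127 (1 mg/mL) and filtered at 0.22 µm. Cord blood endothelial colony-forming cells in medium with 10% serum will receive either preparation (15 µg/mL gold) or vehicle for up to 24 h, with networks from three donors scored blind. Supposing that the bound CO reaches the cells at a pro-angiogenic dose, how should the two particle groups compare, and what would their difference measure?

The CO-bearing particles should produce more extensive networks than the CO-free particles, with more junctions, more closed meshes and greater total tube length. The difference can reasonably be read as the effect of the delivered CO.

Both groups receive the same mass of similarly sized gold, with the same Pluronic treatment and filtration, so effects of the carrier are largely shared. Comparing the CO-free particles with vehicle shows what the gold does by itself.

The organic acids deserve a moment's thought, because they accompany only the CO-bearing particles and lactate can promote angiogenesis. That generally takes concentrations of several millimolar or more, however, and the synthesis has little carbon to work with. Air-equilibrated 4 mM NaOH holds roughly 2–4 mM inorganic carbon. Even converting that entire pool to three-carbon lactate would give only about 1 mM in the undiluted stock. Actual conversion will be partial and divided among several products, and the stock is then diluted into medium. As another rough check, 15 µg/mL gold is about 76 µM in gold atoms, so even one acid molecule per gold atom would add less than 0.1 mM. Medium with 10% serum already contains on the order of 1 mM lactate, and these highly glycolytic cells release more throughout the assay. Micromolar additions of acetate and formate are likewise unlikely to affect networks, and they will not appreciably shift the pH of buffered medium. The by-products are too dilute to be a credible explanation.

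With blind scoring and comparisons made within each of the three donors, the gain over CO-free particles therefore measures how much gold-delivered CO promotes network formation at this dose.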